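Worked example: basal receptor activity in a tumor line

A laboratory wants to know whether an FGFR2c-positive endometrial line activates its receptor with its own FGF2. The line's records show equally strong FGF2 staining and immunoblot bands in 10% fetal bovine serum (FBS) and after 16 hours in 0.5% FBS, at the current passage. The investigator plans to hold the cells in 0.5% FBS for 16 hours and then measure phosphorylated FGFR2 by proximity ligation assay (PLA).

Starvation can hide an autocrine loop when it suppresses the cells' own ligand, and testing then belongs in full serum. The effect varies between cell types and laboratories, so check ligand under both conditions for any new line. Here that check has been made, and FGF2 is preserved over the planned interval. Proceed in low serum, which gives a cleaner background.

1. Grow the cells in 10% FBS for about 48 hours, until they are 60–70% confluent.
2. Wash them and incubate in 0.5% FBS for 16 hours.
3. For the last 30 minutes, give one well vehicle, a second 10 ng/mL FGF2 with vehicle, a third the FGFR inhibitor infigratinib at 300 nM, and a fourth FGF2 with inhibitor. Supply heparan sulfate at 5 µg/mL in all wells.
4. Fix with 4% paraformaldehyde for 30 minutes.
5. Perform PLA using antibodies against FGFR2 and phospho-FGFR. Process additional wells with each antibody alone to define background.
6. Image all wells at the same settings, and divide the number of puncta by the number of nuclei.

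A high basal count that falls with infigratinib is consistent with an autocrine loop. Added FGF2 may raise it only slightly if activation is already near its maximum. A basal count near background, together with a strong response to added FGF2, can be accepted as a negative under these conditions, because the cells still express the ligand and the receptor is able to respond.

Follow a positive result by comparing neutralizing anti-FGF2 with matched IgG. Begin at 25 µg/mL overnight and titrate, as that dose is borrowed from organoid growth assays. Choose an antibody species that the PLA probes do not recognize. Finally, knock down FGF2 and repeat the assay. Loss of signal on neutralization identifies the ligand, and loss on knockdown establishes that the cells supply it.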